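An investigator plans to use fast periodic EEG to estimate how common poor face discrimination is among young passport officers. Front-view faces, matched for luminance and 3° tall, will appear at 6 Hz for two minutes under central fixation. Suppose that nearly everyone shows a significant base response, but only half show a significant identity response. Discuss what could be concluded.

Model answer: The design treats failure to detect a response as a property of the observer, although the images are both small and fleeting. Such images can drive the visual system while possibly conveying too little detail to be told apart. A negative test may then reflect the display.

Here the base response establishes only that the brain follows the stimulation. The identity response requires telling the faces apart, so counting its absences would greatly overestimate impairment among the officers.

Indeed, about half of ordinary young adults miss significance under these conditions, and only around one in seven passes at all of five fixation positions. Faces of 3° weaken the identity response too much for this result to establish any deficit. The investigator should use faces at least 6.7° tall, where detection levels off at roughly 85–90% of tests. Fixation just below the nasion is a sensible, though tentative, first choice. Anyone who misses there should be recorded for two minutes each while fixating the left eye, right eye, nose and mouth before being counted as a weak discriminator.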